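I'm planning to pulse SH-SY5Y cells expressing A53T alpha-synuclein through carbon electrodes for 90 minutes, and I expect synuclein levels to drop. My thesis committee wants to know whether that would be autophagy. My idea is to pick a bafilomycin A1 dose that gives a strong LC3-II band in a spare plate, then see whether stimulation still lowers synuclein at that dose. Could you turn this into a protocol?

Confirming the drug in a spare, unstimulated plate is the customary pilot, and here it can give false reassurance. In SH-SY5Y cells treated with bafilomycin, electrical stimulation can lower LC3-II to roughly vehicle level. It probably weakens the block, although drug loss or reduced autophagosome formation are also possible. You could therefore call the synuclein loss autophagy-independent without having a working block. Test the drug under the pulses themselves.

1. Use your A53T cells and your intended pulse settings, since the effect may differ with the construct and protocol.
2. Prepare replicate dishes of vehicle with sham, bafilomycin with sham, vehicle with stimulation, and bafilomycin with stimulation. Give shams the same electrodes and handling, without current.
3. Start with 40 nM bafilomycin for six hours, stimulating during the last 90 minutes. Keep the drug present throughout.
4. Harvest all dishes as stimulation ends, as a precaution against markers accumulating again.
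5. Blot for synuclein, LC3-II and a loading control. Don't substitute p62 or LAMP-1 staining, which may fall only modestly.
6. Using normalized LC3-II, subtract vehicle from bafilomycin for the sham pair, and then for the stimulated pair.
7. If there is no clear rise under sham, repair the drug treatment or assay before going further.
8. If the rise is clearly smaller under stimulation, the block is unverified. Rule out cell damage, then try a different dose and, after that, another way of blocking autophagy. Neither is a guaranteed fix, so run each through the same four groups.

Now read the synuclein blot. If bafilomycin abolishes the loss, report lysosomal involvement. If loss continues and the drug clearly raises LC3-II, at least as much under stimulation as under sham, report evidence against autophagy. If loss continues but the rise shrinks, tell your committee the route is still open and work on getting a block that holds.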